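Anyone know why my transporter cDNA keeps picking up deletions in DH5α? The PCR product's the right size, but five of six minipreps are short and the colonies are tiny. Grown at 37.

Your transporter is most likely toxic to E. coli. Even slight leaky expression of a membrane protein from a high-copy plasmid slows growth, so deletion mutants take over. The quickest fix is to retransform and do everything at 25 to 30°C, including recovery. Allow two days for colonies, pick the small, late ones, and harvest cultures before they saturate.

Send the one full-sized miniprep for whole-plasmid sequencing now. It may be all you need, but survivors often carry a frameshift or stop codon. Include two short clones, because their junctions help separate the causes:

- Different deletions that disrupt the reading frame suggest toxicity. If cooler growth isn't enough, use a strain that lowers copy number, such as CopyCutter EPI400, or a low-copy vector. If there is a lac promoter upstream, skip blue/white screening and add 0.5 to 1% glucose, ideally in a lacIq host.
- The same deletion between repeated sequences suggests recombination, which can happen even in a recA strain like DH5α. Use NEB Stable or Stbl3 at 30°C.
- Inserts ending at an internal cloning site or primer-like sequence suggest a cloning artefact. Check for internal restriction sites and gel-purify the insert, since minor short products clone preferentially.

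Screen 12 to 24 colonies by PCR with flanking vector primers, and run an empty-vector transformation alongside. Normal-sized colonies on that plate would point to the insert rather than your cells or plates. Make a glycerol stock from the first good culture, and recheck each larger prep, as deletions can reappear during scale-up.

If it still won't hold, a codon-changed synthetic version can remove cryptic bacterial promoters and repeats. For plant expression, inserting an intron usually blocks the toxicity. For yeast, you can bypass E. coli by co-transforming linearised vector and PCR product with 30 to 40 bp overlaps, then sequencing the insert from the yeast colonies.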